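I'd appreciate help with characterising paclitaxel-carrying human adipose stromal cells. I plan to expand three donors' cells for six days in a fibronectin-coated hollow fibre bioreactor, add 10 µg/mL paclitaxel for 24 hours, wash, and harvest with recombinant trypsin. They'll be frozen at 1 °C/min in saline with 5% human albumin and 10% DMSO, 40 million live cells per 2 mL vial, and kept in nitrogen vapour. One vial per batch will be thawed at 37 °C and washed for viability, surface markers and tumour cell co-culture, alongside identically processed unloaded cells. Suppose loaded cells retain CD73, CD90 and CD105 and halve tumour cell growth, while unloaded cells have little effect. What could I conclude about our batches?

The natural reading is that your cells keep their stromal markers and carry enough paclitaxel through harvest, freezing and thawing to inhibit tumour cell growth.

The main thing that could undo this is leftover loading medium, since free drug would also act only in the loaded arm. Your 10 µg/mL is about 12 µM, and paclitaxel inhibits sensitive lines at a few nanomolar, so that medium needs diluting by roughly ten thousandfold or more. However, the cells are washed in the bioreactor, flushed out at harvest, transferred into freezing solution, washed after thawing and diluted into co-culture. Even a modest tenfold dilution at each step gives roughly a hundred thousandfold, and pelleting usually removes much more. Drug that reaches the assay in useful amounts will therefore have travelled with the cells, as expected for a lipophilic compound that binds microtubules. Residual DMSO and the cells' ordinary secretions are shared by the unloaded control, which has little effect.

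So the straightforward reading holds. If all three donors show this pattern, you can conclude that your process yields batches that retain CD73, CD90 and CD105 and have loading-dependent antitumour activity after thawing. Report each batch's measured viability alongside its roughly 50% growth inhibition, specifying the tumour line, cell ratio and storage time used in this in vitro test.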